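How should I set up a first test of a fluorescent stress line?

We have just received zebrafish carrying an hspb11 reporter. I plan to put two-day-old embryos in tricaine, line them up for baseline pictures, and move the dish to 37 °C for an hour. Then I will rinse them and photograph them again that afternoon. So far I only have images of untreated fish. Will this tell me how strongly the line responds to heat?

Change one thing: leave tricaine out until the final pictures. Warming makes embryos hyperactive, and this reporter appears to respond to that muscle activity rather than to temperature itself. The usual dose of about 640 μM abolishes the response even if present only for the heated hour, so rinsing afterward will not save your experiment. Use unheated siblings as your baseline.

Prepare four dishes of 20–30 embryos: heated and unheated in plain medium, and heated and unheated with tricaine for that hour. Check that warming increases movement in plain medium. Four to five hours later, immobilize the fish and measure trunk fluorescence in a consistent orientation.

Divide each heated mean by the unheated mean from the same medium. The plain pair answers your question and should give a ratio above one. The tricaine pair tests dependence on activity and should give about one.

The heat evidence covers just one line, anesthetic and heating regimen. It leaves room for Hsf1 or other tricaine effects, so try an independent form of paralysis if you care about mechanism.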